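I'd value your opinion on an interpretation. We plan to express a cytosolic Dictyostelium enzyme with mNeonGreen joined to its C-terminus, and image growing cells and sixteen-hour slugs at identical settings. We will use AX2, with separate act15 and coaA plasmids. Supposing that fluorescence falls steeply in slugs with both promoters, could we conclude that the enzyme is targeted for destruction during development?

You would be reading a protein's fate from an attached tag while the cell around both is changing. A new cell state may treat the tag differently, and the light alone can't tell you which half of a fusion caused its disappearance.

Your two promoters make a transcriptional explanation less likely, but both constructs end in the same exposed fluorophore. You could therefore credit the enzyme with regulation that belongs to its label.

Specifically, mNeonGreen with a free C-terminus can lose most of its signal between growth and the slug stage under either promoter, even with no partner. It may be degraded, though that is unproven, and the effect varies between labs, so test it in yours.

Make mNeonGreen-linker-enzyme, if the enzyme tolerates that order, and enzyme-linker-Achilles. Keep vector, promoter and settings constant, and express background-subtracted brightness in about ten slugs as a fraction of that in growing cells. If only your original fades, suspect the tag or its position. Pursue enzyme turnover if the Achilles fusion fades too while unfused Achilles stays bright.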